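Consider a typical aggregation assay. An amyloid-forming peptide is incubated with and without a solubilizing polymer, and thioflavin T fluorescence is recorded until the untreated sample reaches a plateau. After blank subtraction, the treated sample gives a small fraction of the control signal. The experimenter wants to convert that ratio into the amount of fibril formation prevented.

Signal comes from bound dye, so write approximately F = kaM, where M is fibril mass, a is dye accessibility and k is a constant. Dividing by the control gives F/F₀ = (a/a₀)(M/M₀). A small ratio therefore means fewer fibrils, poorer access, or both.

Aβ42 oligomers transferred from detergent into non-ionic amphipol are dim because fibrils are absent. Monomer incubated with that polymer can be dim despite abundant fibrils, possibly through coating. One equation cannot fix two unknowns, so compare treated and control samples by electron microscopy, at the same time point, before claiming inhibition.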